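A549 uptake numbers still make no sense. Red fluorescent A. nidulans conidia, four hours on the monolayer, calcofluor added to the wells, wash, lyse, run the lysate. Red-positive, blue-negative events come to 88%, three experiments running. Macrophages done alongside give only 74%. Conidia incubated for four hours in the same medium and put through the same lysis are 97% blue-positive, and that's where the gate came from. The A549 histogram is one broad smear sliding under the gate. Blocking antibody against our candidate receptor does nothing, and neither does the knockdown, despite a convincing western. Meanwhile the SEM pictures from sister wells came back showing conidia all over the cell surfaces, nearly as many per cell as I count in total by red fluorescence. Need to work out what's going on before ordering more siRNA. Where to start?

Start with the calcofluor step, because your 88% is probably mostly surface conidia that stained poorly. SEM puts nearly all of them outside, and a smear suggests partial staining. Conidia on epithelial cells can stain more weakly than free ones, so even your time-matched gate can count them as internalised. The antibody and knockdown results can't yet tell you about uptake, so hold the siRNA order.

The cells may be stalling germination, leaving less wall carbohydrate to stain, though that's unproven. Serum also weakens staining, and dye may be limiting or not reaching attached conidia. Less likely, signal is lost during washing or lysis, or red debris is entering your gate.

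Stain a well as usual and image it before lysis. Dim surface conidia implicate staining, while bright ones point to later steps.

Measure uptake by position: fix sister wells, label membranes with green fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes) and take full confocal z-stacks, since single planes overcount. Score 100 to 200 cell-associated red conidia per well, calling them internal only when fully enclosed in orthogonal views. Retest the antibody and knockdown this way, expecting much lower baseline uptake.

To try rescuing the flow assay, wash first, then titrate calcofluor in PBS at 10, 25 and 100 µg/mL for 15 minutes cold. Detaching cells intact can improve access, but neither fixes an altered wall. For later losses, spike stained conidia into A549 lysate, check whether they dim, and tighten the scatter gate against uninfected lysate. An anti-Aspergillus antibody on unpermeabilised cells is another option.

Trust either stain only if it gives separate populations, matches the z-stacks and shows little uptake at an early time point, at 4°C or with about 2 µM cytochalasin D throughout. Test cold and cytochalasin on conidia alone too, since both can suppress their metabolism and may change staining.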